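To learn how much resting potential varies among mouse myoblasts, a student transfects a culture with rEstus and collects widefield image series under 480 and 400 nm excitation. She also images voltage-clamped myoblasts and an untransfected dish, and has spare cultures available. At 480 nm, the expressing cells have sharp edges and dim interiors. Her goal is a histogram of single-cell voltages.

**Question 1. Which pixels should she measure, and why?**

She should use only the plasma membrane, located at 480 nm. An interior that looks empty there may hold sensor that shines at 400 nm, probably in acidic organelles. This light carries no information about surface voltage, but it enlarges the denominator of F480/F400. An extra tenth can make a resting cell seem roughly 10 mV more positive.

Because the excess differs among cells, whole-cell measurements would both shift and broaden her histogram. A whole-cell calibration would absorb only the average excess, and her untransfected dish has no sensor with which to estimate it.

**Question 2. How does she get from images to millivolts?**

She drops about the first second of illumination to let photoswitching settle. On the 480 nm image, she draws a band as wide as the visible edge. She then lays it over the 400 nm image and deletes portions that contact internal spots or are poorly localized. From identical pixels, she calculates

R = (mean F480 − background480)/(mean F400 − background400).

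The weak 400 nm signal overlaps autofluorescence, so its background needs particular care. She processes the clamped cells by the same rule, with matching optics and buffered extracellular pH, and fits

R = Rmax − ΔR/[1 + exp(−(V − Vhalf)/k)].

Each myoblast's voltage is then V = Vhalf − k·ln[ΔR/(Rmax − R) − 1], although ratios near either plateau are unreliable.

**Question 3. What should she verify before trusting the histogram?**

The case for this selection rests on qualitative observations in HEK293T cells, so she should look through both channels in her myoblasts. If a broader band reduces R, she should tighten it. Individual calibration curves should almost overlap, and 1 µM gramicidin should gather a spare culture near 0 mV. Any strongly positive cell deserves another look for internal 400 nm fluorescence.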